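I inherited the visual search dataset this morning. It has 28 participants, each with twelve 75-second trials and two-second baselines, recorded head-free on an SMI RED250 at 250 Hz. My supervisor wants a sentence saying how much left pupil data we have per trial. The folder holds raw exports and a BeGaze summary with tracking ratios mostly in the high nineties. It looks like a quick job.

These data start with a camera finding the pupil in each frame. When the pupil vanishes, the software may call the gap a blink, apparently however long it lasts. SMI then deducts nothing for blinks from its ratio. So one of my 98% trials could be missing over a third of its left-eye signal, and multiplying by 75 would conceal that.

I need my own count of unsmoothed, uninterpolated left-eye samples with positive diameters and no blink label. That count over 250 is measured seconds, and those seconds over 75 are coverage.

Real blinks take a few hundred milliseconds, so I'll begin by discarding trials with one beyond 5,000 ms, watching coverage for accumulated gaps. Baselines will need at least 200 good samples and no blink beyond 500 ms. Then I'll strip 100 ms from both sides of blinks and recount usable seconds.

The usual size of this error isn't established, so I'll plot coverage against the ratio. My sentence will give median and minimum measured and usable seconds, plus each rule's exclusions.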